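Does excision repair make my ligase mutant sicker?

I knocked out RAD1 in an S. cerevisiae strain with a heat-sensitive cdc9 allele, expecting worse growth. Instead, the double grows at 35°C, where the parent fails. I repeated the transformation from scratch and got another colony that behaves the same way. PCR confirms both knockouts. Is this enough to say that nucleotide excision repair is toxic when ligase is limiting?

Best answer: Not yet, because ligase may no longer be limiting in those colonies. Ligase mutants are mutagenic and grow poorly, so they both produce and enrich suppressors. Two transformations can each deliver a strain whose ligase survives heat. How often this happens is unknown, so test yours.

Take those exact isolates, the cdc9 parent and wild type from permissive temperature to 35°C for about three hours. Run a Cdc9 western with a loading control, making sure the parent's band has faded. If the doubles keep theirs, report "rescue associated with restored ligase" and leave repair out of it. To learn whether the knockout or another mutation is responsible, backcross, put RAD1 back and sequence cdc9.

Also, Rad1 works in recombination, so delete RAD2 as a cleaner test. If that does nothing for growth, excision repair is an unlikely explanation.

Your claim needs low ligase, agreement from rad2Δ, and rescue that segregates with rad1Δ in fresh tetrads and is undone by RAD1. A faint band alone leaves room for suppressors that act in other ways.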